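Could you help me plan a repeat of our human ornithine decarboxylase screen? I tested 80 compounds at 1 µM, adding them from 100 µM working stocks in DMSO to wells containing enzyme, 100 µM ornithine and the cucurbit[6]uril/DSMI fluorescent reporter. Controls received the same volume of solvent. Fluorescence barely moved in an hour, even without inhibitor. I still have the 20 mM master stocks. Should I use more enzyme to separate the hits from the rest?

Change the dosing first. Your wells contain 1% DMSO, which competes with DSMI for cucurbit[6]uril. Estimating the surviving signal as 1/(1 + DMSO%/0.056) gives about 5%. Your controls are just as depleted, and extra enzyme cannot displace dye that is already free.

1. Dose from the 20 mM masters, making intermediate dilutions in buffer and watching for precipitation. At 1 µM compound, you will have 0.005% DMSO, about the most you should allow during reading.

2. Verify that ceiling, since it is not widely established. Titrate DMSO against dye alone and against the complex, measuring the drop caused by saturating putrescine.

3. If a compound needs the full 1%, leave the reporter out of its reaction. Dilute timed portions 200-fold into reporter and measure immediately. Product will be 0.5 µM at best, so check detectability with standards containing equivalent substrate and solvent.

4. Without enzyme, confirm that neither vehicle nor compound appreciably changes brightness or the putrescine response.

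Once those checks pass, hits are the wells that stay bright while uninhibited wells fade.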